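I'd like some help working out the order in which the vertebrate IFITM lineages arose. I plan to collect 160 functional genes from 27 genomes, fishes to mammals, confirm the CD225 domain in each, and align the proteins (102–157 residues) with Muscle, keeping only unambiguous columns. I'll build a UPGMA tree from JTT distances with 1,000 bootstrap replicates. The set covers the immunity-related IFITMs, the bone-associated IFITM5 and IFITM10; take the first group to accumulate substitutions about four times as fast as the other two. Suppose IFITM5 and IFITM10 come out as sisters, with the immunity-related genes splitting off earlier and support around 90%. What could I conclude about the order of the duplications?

I first ask what UPGMA responds to. It joins the sequences with the smallest distances and treats distance as age, which requires equal rates. Here, a large distance could mean either an early split or fast evolution. JTT corrects for repeated substitutions, but not for rate differences between lineages.

What would I see if IFITM5 and IFITM10 were not sisters? Suppose IFITM10 split off 500 time units ago, and IFITM5 separated from the immunity genes 400 units ago. With rates of one and four, IFITM5 lies 1,000 from IFITM10 but 2,000 from its true sister. UPGMA would pair the slow genes and put the immunity genes outside, exactly as supposed. This happens whenever the second duplication is more than about 40% as old as the first, which is very plausible for these ancient lineages.

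The short alignment adds noise, but the bias matters more. Bootstrap replicates retain the rate difference, so 90% support is unsurprising even for a wrong tree.

I could conclude that IFITM5 and IFITM10 are the most similar pair, but nothing reliable about duplication order. I would use maximum likelihood or Bayesian inference without a strict clock, root with a credible outgroup, and check synteny and species distribution. The order may remain unresolved.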